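When flies overproducing an enzyme in their clock cells redistribute their daily activity, a quick reader concludes that the enzyme governs behaviour. But unrelated proteins can cause the same shift, possibly through the strain of making them.

Calcium can be similarly overrated. It restarts a transporter in charged artificial membranes at low salt, but so does magnesium, probably because either stabilises the membrane. Both illusions come from comparing something with nothing.

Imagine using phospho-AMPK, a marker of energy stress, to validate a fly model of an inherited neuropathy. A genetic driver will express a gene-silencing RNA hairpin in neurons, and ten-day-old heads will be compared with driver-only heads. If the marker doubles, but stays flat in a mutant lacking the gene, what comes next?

The two comparisons differ in that only one adds a working tool, and tools can have effects regardless of their aim. Like the surplus protein or the added ion, the hairpin might be replaceable by any similar molecule. The model would then display a stress falsely attributed to the disease gene.

Indeed, on evidence that is still slim, hairpins targeting nothing in the fly can raise this marker two- to threefold, perhaps by activating the silencing machinery. Driver-only flies, undriven flies and a second hairpin cannot exclude that. Before explaining away the mutant, drive a matched luciferase hairpin and two unrelated ones, and run them on the same gels. Accept the marker as validation only if the knockdown clearly exceeds them.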